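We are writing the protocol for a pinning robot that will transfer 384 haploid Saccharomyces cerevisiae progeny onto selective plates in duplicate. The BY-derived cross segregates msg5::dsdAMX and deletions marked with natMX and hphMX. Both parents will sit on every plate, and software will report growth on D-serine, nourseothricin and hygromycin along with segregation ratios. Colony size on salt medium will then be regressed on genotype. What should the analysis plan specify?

**Rationale.** Antibiotic markers will be scored directly from the plates. For dsdAMX we will budget for more errors, around 10% and possibly 20%. Since a lone cross underlies those numbers, our own validation will determine how the calls are used.

The robot's controls cannot provide that validation. Duplicate pins reproduce systematic mistakes, the parents sample few of the genotypes on the array, and opposing miscalls can leave the ratio at 1:1. For balanced alleles, a random symmetric error rate e scales MSG5 effects and interactions by about 1 − 2e. Errors associated with the other deletions could also produce spurious interactions.

**Sample.** Before the salt assay, we will draw 20 positions called positive on D-serine and 20 called negative, covering all four antibiotic classes. Both parents will be added. Cells will come from the source array used for phenotyping.

**Assay.** Each sample will be tested for both alleles. Three-primer colony PCR will be tried first, pairing a primer outside the locus with one in the cassette and one in MSG5 so that product size identifies the allele. Discordant samples will be rerun.

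**Decision rule.** One confirmed mismatch will require molecular typing of all 384 progeny and a review of the D-serine medium. With no mismatches among n progeny, the 95% upper bound on the error rate will be taken as 3/n. The first 40 would give 7.5%. Because we want a bound of about 3% for the interaction terms, a clean first sample will be extended to 100 under the same rule.

**Records and model.** Image calls and PCR calls will occupy separate fields, and unresolved genotypes will be coded as missing. The regression will use the molecular genotypes if full typing is triggered, and the plate calls if all 100 sampled progeny agree.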